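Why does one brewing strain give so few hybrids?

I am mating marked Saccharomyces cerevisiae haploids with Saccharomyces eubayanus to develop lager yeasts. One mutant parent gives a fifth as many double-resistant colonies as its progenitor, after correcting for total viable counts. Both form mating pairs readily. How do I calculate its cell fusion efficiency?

You need microscopy too, because those plates measure fusion multiplied by outgrowth. Saccharomyces nuclei fuse promptly, so failed karyogamy can cost hybrids after cells have merged. Even dikaryon-forming Cryptococcus deneoformans loses most colonies when one parent lacks KAR5, despite fusing normally.

Make one parent's cytoplasm fluorescent and score about 100 joined pairs per cross before zygotes bud. Divide the mutant's fraction with shared signal by the progenitor's. This is relative fusion, F. Given equal pairing, 0.2/F estimates relative outgrowth. Confirm any inferred loss by following individual zygotes.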